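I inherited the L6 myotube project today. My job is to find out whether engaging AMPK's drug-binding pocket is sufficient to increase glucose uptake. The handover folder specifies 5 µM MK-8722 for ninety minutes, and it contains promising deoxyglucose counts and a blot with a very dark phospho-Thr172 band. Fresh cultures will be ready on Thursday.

That band bothers me. At several micromolar, this drug can also activate AMPK through AMP, and by 10 µM it can depress respiration. Energy stress itself increases glucose uptake, so simply repeating the protocol won't answer my question. Thr172 is only a warning, but I should act on it.

On Thursday I'll run 0.1 to 10 µM in our medium for ninety minutes, with phenformin alongside. Then I'll measure uptake at the smallest dose that gives strong phospho-ACC and phospho-raptor while Thr172 barely moves. I expect to land at or below 1 µM.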